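Merchant ships tow plankton recorders, and the water along their tracks can show cooling over decades in which the region warms. Possibly the routes wander toward colder seas. My note from this reading is that a time series can acquire a trend just because its later entries come from somewhere else.

Now for the job in hand.

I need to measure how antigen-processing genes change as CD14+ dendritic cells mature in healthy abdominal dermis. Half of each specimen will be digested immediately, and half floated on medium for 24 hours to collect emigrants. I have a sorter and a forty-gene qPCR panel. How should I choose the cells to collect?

My later entry comes from the medium, so migration sets my route. If some CD14+ cells never leave, their genes will look downregulated simply because I stopped sampling them. I need the equivalent of ocean squares visited throughout.

That is probably the CD1c+ subset: CD14+CD1c+ dendritic cells emigrate, while CD14+CD1c− macrophages tend to stay. I'll gate live, single CD45+HLA-DR+CD3−CD19− cells, exclude autofluorescent and XCR1+ cells, and sort CD14+CD1c+ from both halves. Other labs get mixed results, so I'll look for the CD1c− cells in digested spent dermis, and culture some fresh ones for 24 hours to check that they don't acquire CD1c.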